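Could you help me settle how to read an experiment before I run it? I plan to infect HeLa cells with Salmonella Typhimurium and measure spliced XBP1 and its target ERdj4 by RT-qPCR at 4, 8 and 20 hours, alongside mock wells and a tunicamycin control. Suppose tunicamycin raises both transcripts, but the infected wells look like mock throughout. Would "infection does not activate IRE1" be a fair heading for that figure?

Those data would not support that heading. In Salmonella-infected epithelial cells, IRE1 can become phosphorylated and signal to JNK without any rise in XBP1 splicing or its targets. Results differ between labs, so test your own cultures. Collect infected and mock lysates at 1, 4, 8 and 20 hours, blot for phospho-IRE1 and total IRE1, and score their ratio separately from splicing. If only phosphorylation rises, report exactly that. If neither rises and the controls work, report no detectable activation. Until you have the blots, head the figure "XBP1 splicing is unchanged".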